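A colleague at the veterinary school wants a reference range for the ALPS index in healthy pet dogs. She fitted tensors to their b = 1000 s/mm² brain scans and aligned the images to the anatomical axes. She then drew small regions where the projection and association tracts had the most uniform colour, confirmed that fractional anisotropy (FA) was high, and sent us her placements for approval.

Redraw the regions on a colour FA map with voxels blacked out wherever λ2/λ3, the middle eigenvalue over the smallest, exceeds about 1.8. Uniform colour and high FA cannot rule out a minority of left–right axons, which would raise Dxx and push the reference range upward. No region should include a darkened voxel.

The cutoff comes from limited human evidence, so first confirm that it removes known canine crossings and spares coherent tracts. Publish both ranges, because the mask lowers values partly by construction.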